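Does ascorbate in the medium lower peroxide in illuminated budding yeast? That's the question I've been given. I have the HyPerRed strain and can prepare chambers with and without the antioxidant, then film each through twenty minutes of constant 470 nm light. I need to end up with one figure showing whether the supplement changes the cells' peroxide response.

The obvious move is to plot both groups as a fraction of starting fluorescence and look for a smaller rise with ascorbate. But I should expect a fall. In yeast under constant blue light, HyPerRed plateaus for a couple of minutes and then declines while peroxide increases. An antioxidant that worked could simply make the decline steeper.

Why does it decline? Probably bleaching outstrips the brightening, though light-induced acidification or reversible photoswitching might play a part. My choice of analysis doesn't hinge on which, because a reference probe cancels any fading that dims both probes by the same proportion.

That means four groups: sensor cells and separate peroxide-insensitive C199S cells, each with and without ascorbate, all lit and imaged identically. I'll normalize every cell to its pre-light brightness. Then I'll divide each sensor value by the normalized C199S mean for the same time, intensity and medium.

Ratios above 1 mean peroxide rose, and a smaller rise with ascorbate means a reduced response. Those two ratio curves will be my figure.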